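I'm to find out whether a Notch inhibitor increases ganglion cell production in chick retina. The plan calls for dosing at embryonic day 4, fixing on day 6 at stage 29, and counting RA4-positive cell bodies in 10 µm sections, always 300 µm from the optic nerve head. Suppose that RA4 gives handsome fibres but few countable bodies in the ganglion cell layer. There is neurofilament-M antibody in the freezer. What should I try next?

Anyone would ask about the centre-to-periphery gradient of differentiation, but the fixed sampling distance takes care of that.

What bothers me more is that either antibody would be my sole evidence of identity, in a tissue still being built. Immature cells often pass through states that the people who validated a marker never examined, and whatever stains then gets the expected name. I remember that a genetic label for mouse blood vessel lining also marks some nonvascular placental cells, probably because they use the same gene, so that vessels are overestimated.

My extra cells would be amacrine, horizontal, bipolar and photoreceptor precursors, all of which express RA4 and neurofilament-M for a while. The freezer antibody would give me a satisfying but inflated number, and I might report extra neurons of every kind as extra ganglion cells. Picking out migrating or vitreal cells wouldn't help, since amacrine and horizontal precursors head that way too.

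So I'll stain for Islet1 (1:50) and Prox1 (1:5,000), with DAPI, and count Islet1-positive, Prox1-negative nuclei in thin confocal planes across the whole thickness. Early cholinergic amacrine cells also meet that description. Since this is day 6, and the inhibitor may speed differentiation, I'll exclude anything positive for choline acetyltransferase.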